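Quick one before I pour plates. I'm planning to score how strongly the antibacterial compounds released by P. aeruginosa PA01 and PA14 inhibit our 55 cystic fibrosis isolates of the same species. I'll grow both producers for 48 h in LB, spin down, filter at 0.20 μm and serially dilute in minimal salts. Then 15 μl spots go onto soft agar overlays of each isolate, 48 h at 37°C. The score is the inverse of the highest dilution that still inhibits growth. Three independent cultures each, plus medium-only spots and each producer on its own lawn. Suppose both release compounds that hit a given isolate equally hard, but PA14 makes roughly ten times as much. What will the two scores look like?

PA14 should score roughly ten times higher than PA01 on that isolate. If PA01 last inhibits at 1 in 16, for example, it scores 16, and PA14 should reach about 1 in 160, which a twofold series would usually record as 128.

The endpoint is where the inhibitor in the spot falls to the lowest concentration that still holds back the lawn. If the compounds are equally potent, that concentration is the same for both producers, so a filtrate that starts with ten times as much can be diluted ten times further. Spot volume, lawn and incubation are shared, so they don't favour either strain. Your step size sets the precision, with a gap of three or four steps in a twofold series (eightfold to sixteenfold), or about one step in a tenfold series. This assumes PA01 inhibits at least when undiluted and that the series runs past PA14's endpoint.

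I did wonder about phage, since both strains carry prophages and the particles can pass a 0.20 μm filter. To distort the score, a phage would have to multiply on that isolate and be counted as inhibition beyond the point where the compounds had run out. Your dilution series makes that easy to see, because phage breaks up into separate plaques as it is diluted. Pyocins, the likely inhibitors here, can't replicate and give spots that fade evenly. For the inhibition you describe, the tenfold expectation stands.

The score reflects amount and potency together, so PA14 will come out as the stronger inhibitor even though its compounds are no better molecule for molecule. That is a fair measure of the activity each strain releases, so go ahead and pour.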